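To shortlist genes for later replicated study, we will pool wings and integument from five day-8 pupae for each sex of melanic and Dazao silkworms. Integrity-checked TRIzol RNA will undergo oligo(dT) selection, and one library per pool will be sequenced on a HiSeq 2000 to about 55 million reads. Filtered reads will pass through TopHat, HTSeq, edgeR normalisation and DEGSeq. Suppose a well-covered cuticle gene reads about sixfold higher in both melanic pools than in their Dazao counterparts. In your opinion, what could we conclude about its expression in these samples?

The natural reading is that this transcript is more abundant in the melanic samples. Could library preparation or read processing have manufactured the difference? That would take a large, gene-specific bias favouring both melanic libraries. Here the RNA is integrity-checked, processing is shared, normalisation handles depth and composition, and good coverage makes counting noise negligible. Ordinary technical variation is far below sixfold, and mapping losses from strain polymorphisms are usually modest too.

The reading stands: the transcript is roughly six times as abundant, relative to other mRNA, in the melanic pools of both sexes as in their Dazao counterparts. The gene belongs on your shortlist for replicated study.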